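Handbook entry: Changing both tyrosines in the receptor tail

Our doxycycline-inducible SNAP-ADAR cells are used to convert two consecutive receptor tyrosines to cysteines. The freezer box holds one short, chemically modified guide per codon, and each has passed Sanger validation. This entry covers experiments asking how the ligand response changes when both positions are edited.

1. Add doxycycline 24 hours ahead and maintain it, so that the editor is available throughout.
2. **Transfect both stock guides in one mix.** Use their validated doses, typically 2 pmol each per 150 µL and 50,000 cells. Although they overlap, they appear to release the mRNA after editing, so staggered delivery or a dual-site design is probably wasted effort.
3. Include each guide with a non-overlapping, enzyme-recruiting filler at matched total dose. Evidence for tolerating overlap is sparse, so every new pair needs checking.
4. Repeat the transfection at 48 hours and add ligand around 72 hours, adjusting for receptor turnover. This sustains editing while old protein clears.
5. Mop up guides with complementary DNA so that they cannot disturb reverse transcription, then calculate G/(A+G) from Sanger peak heights.
6. Titrate the dose if every partner lowers editing, because guides share enzyme and delivery capacity. Reserve staggering or redesign for losses confined to the overlapping pair.
7. Sequence individual amplicons if you need the doubly edited fraction, since bulk traces average over molecules.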